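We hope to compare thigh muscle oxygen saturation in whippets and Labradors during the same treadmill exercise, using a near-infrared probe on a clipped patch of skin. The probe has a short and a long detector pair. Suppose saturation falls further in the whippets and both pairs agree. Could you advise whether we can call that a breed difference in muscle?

Not on that evidence, because both pairs could share a bias from overlying fat. In the rectus femoris of lean human athletes cycling to exhaustion, pairs agree, yet thicker fat goes with smaller falls. That pattern comes from people, so check it in your dogs.

Measure probe-site fat in every animal, whippets included. Plot each fall against thickness, comparing dogs of like sex and fitness where possible. If falls shrink with thickness, try matching or adjusting, and see whether the breed gap remains. Make that plot before writing about muscle.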